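Picture two zebrafish with identical brain dynamics, one with fifty neurons imaged and one with several hundred. Estimate how strongly activity propagates, and the first can come out lower, because slow frames combined with a small, fixed sample bias the calculation. The estimate depends on cell count, so unequal counts can look like biology.

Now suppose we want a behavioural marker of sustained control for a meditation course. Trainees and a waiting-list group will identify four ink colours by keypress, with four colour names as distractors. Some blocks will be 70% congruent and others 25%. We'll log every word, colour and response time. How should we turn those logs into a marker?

Any marker that contrasts blocks inherits all their differences, and we'll be tempted to name the total after the one we intended. For the fish, the stowaway was cell count. For us, it's how often a word demands the answer it demanded last time. Those easy trials pile up among the congruent trials of the 70% blocks, so anyone who profits more from them will seem to adjust control more.

You might reach for previous-trial congruency as a covariate. But a word retrieves its own latest response even from several trials ago, and that alone can produce the whole block effect. Labs don't all find this, so check your data. Before discarding trials, look up each word's last occurrence within person and block. Code a matching response +0.5 and a different one −0.5, and model it alongside congruency by block. If the interaction disappears, don't use it as a control marker.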